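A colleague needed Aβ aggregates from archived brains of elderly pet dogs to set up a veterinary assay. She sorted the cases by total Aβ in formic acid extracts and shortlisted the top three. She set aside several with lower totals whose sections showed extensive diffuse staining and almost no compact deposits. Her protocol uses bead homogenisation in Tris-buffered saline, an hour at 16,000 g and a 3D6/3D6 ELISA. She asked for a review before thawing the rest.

The cases she set aside belong on the shortlist. Formic acid dissolves compact deposits that her saline preparation will mostly pellet, so total Aβ can rank the tissue backwards. Loose deposits probably disperse under the beads, and their fragments can remain in a 16,000 g supernatant. A brain with modest total Aβ and few small oligomers may then be the richest source. At 100,000 g that advantage can disappear or reverse, which is why plaque compactness and spin force have to be considered together.

She should prepare equal small pieces from both groups identically. She should then split each supernatant, spin one portion at 100,000 g and assay both in dilution series. With C16 and C100 as the concentrations before and after that spin, the sedimentable share is 1 − C100/C16. For her protocol, the best case has the largest product of 16,000 g supernatant volume and the dilution factor that reaches her target signal.

The mechanism is unproven and the supporting evidence comes from mice, so this pilot should decide the choice for dogs.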